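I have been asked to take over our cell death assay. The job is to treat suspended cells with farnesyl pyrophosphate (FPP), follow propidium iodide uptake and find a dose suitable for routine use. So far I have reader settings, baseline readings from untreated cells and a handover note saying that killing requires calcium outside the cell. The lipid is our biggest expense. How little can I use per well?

My instinct is to use a calcium buffer, but FPP can precipitate there, even from a calcium-free stock. Calcium can come last, though. I'll put washed cells in calcium-free saline with dye, add FPP, wait 10 minutes, then start the reaction with 2 mM CaCl₂ and read. For P815 cells, that should mean about 10 µg/mL instead of 30–60, so I'll titrate around there. Other buffer ingredients might explain some of the saving, which means my pilot needs both addition orders in the same saline.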